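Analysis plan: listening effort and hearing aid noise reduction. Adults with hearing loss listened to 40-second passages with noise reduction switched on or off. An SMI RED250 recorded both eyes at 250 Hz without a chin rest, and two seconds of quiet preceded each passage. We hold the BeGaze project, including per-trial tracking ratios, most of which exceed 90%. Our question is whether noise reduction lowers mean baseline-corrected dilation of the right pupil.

The comparison requires trial means that rest on measured pupil data, and the tracking ratio cannot establish this. SMI does not count time labeled as blinking as lost, and its blink detection apparently has no maximum duration. A passage rated in the high nineties can therefore lack a third of one eye's signal. Interpolating that gap would put invented values into the dilation estimate. After an initial screen at a ratio of 80%, we will proceed as follows.

1. We will export raw timestamps, diameters and event labels for both eyes, and base inclusion on the right eye.

2. Before interpolation or smoothing, we will count samples with a positive diameter and no blink label. Dividing by 250 gives measured seconds, and dividing those by 40 gives coverage.

3. We will exclude passages containing a blink over 5,000 ms, a lenient limit given that real blinks last a few hundred milliseconds. We will also screen coverage, because shorter gaps accumulate.

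4. Each baseline must contain at least 200 valid samples and no blink over 500 ms, since a baseline error shifts the entire corrected trial.

5. We will remove 100 ms on either side of blinks, finish cleaning, and recount to obtain usable seconds.

6. We will plot coverage against the ratio and inspect disagreements using both eyes' traces with blink labels overlaid. Long or one-eyed gaps will be treated as probable tracking loss.

7. For each condition, we will report exclusions by rule and the median and minimum measured and usable seconds in retained trials.

These thresholds are practical choices with limited evidence behind them. We will adjust them and set a coverage floor from our pooled distributions before examining the condition effect, allowing for substantial attrition. We will then subtract baselines and compare mean dilation within participants.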